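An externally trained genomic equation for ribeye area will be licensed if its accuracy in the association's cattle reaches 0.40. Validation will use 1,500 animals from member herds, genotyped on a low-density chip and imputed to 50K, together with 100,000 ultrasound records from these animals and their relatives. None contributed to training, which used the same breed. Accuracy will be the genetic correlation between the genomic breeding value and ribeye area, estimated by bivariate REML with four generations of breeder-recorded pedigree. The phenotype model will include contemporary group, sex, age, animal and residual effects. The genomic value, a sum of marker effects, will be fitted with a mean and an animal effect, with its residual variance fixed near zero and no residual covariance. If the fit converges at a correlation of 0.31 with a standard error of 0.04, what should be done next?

An estimate of 0.31 with that standard error gives an interval of roughly 0.23 to 0.39, only just short of the threshold. Chance alone is an unlikely explanation, but even a modest downward bias would matter. The validation animals are independent of training, the breed matches, and the usual environmental effects are fitted. A genetic correlation already allows for random ultrasound error, so I have no further correction to make for heritability.

Fixing the genomic value's residual near zero has an obvious rationale, since a sum of marker effects contains no environmental influence. Yet the model demands more than that. It requires those values to vary among animals exactly as an additive trait inherited through the recorded pedigree would. Here the genotypes are imputed and the parents are reported by breeders, with no verification mentioned. Imputation errors need not pass faithfully from parent to calf, and a calf with the wrong recorded sire will not resemble its supposed half sibs.

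With no residual available, REML must absorb those discrepancies as genetic variation, which tends to inflate the variance in the denominator of the correlation. Wrong parentage also weakens the covariance by linking genomic values to the scans of unrelated cattle. That matters because nearly all of the 100,000 records reach the genotyped animals only through the pedigree. Neither convergence nor a small standard error would reveal the problem.

Could it change the decision? Attenuation of 10% would put the underlying correlation near 0.34, with an interval that includes 0.40. Reaching 0.40 itself would take attenuation of over 20%, so I still think the equation is more likely to fall short than to pass. But a clear failure could easily become an open question, and finding out requires no new animals.

I would defer the licensing decision, use the existing genotypes to remove contradicted pedigree links where possible, and refit with the residual variance and covariance estimated. If the residual stays near zero and the correlation near 0.31, I would then decline the license.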